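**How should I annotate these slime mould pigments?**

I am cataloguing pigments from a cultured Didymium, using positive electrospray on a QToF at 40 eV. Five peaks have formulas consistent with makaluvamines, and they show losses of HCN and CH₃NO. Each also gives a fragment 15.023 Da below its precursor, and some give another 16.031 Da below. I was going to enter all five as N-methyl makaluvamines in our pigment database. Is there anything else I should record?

**Best answer**

Hold off on those names. Makaluvamine I has no methyl group, yet it gives both of your losses, •CH₃ and CH₄. The ring system seems to rearrange on collision. Better mass accuracy won't rescue the assignment, since the departing atoms are the same either way.

Your HCN and CH₃NO losses do point to unbranched makaluvamines, so compare each pigment with its unmethylated parent in that class. After checking your mass bias on a known compound, look for an extra 14.0157 Da in both the precursor and the fragments that keep the core. The protonated core should move from 188.0818 to 202.0975. Consider whether O-methyl, S-methyl or a leftover side-chain carbon could explain the difference.

Enter "putative N-methyl" where formula and fragments agree, or where an N-methyl reference spectrum matches. Enter "putatively unmethylated" where that evidence fits a methyl-free compound, and leave the rest unassigned.

This approach rests on one instrument at one energy, so confirm that it distinguishes makaluvamines I and A on yours. Fixing the methyl's position takes NMR or a standard with matching retention time and spectrum.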